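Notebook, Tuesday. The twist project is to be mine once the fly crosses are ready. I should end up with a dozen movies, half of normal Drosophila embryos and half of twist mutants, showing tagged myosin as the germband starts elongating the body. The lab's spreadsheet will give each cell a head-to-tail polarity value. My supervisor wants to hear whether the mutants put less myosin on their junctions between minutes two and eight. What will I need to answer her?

A cell's polarity has both a size, A, and an angle from the body axis, δ. The spreadsheet merges them as A·cos(2δ), so a 30° tilt looks like losing half the polarity.

In the early fly germband, alignment exaggerates the normal-versus-twist gap. Amplitude alone shows no clear gap, though it briefly grows a little faster in normal embryos. Since labs have reached different answers, I must check our movies.

I'll synchronise them to extension onset, mask 2 pixels around vertices and unstretch elongated cells. Each cell's period-2 Fourier component of perimeter intensity will give A and δ. Then I'll compare embryo averages of A, |δ| and A's rate of change from one minute before each frame to one minute after.

My benchmate asks, "Do we actually know why they line up differently?"

Not for certain. Probably the mesoderm, which folds inwards in normal embryos but fails to in mutants, pulls myosin-rich junctions into line. Slight extra recruitment to back-to-belly junctions could also shift the axis. Either way, I'll report alignment separately and measure density on those junctions if A or its rate differs.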